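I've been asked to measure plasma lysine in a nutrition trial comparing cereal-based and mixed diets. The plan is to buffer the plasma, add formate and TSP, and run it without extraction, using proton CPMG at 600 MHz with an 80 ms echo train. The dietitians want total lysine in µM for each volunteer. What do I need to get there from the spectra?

Ordinarily I'd integrate against TSP and stop, but plasma protein weakens both signals. Lysine can read half its total even with a sound reference. I'll use formate as that reference and recover the loss from linewidth, since the weakened peaks also broaden. Rapid swapping between free and bound states is a likelier source of the width than plain viscosity. A wider line decays faster during the echo train, which makes width a guide to what went missing.

I need well-shimmed, protein-free lysine and formate standards under matching conditions, with all widths taken as full widths at half maximum in Hz. Sample formate width minus standard formate width gives my shim term. Subtracting that term and the standard lysine width from the sample lysine width leaves the excess. Then:

Total = visible concentration × (0.567 × excess + 0.9984).

That should put me within about 10%, provided the peak is resolved. Heavily overlapped lysine will need another assay. I'll record the standards first and give every volunteer's sample its own factor.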